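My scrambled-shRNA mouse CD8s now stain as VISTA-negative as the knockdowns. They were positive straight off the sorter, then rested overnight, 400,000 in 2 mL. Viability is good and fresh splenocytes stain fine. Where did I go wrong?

Probably nowhere in the knockdown or staining. My best bet is the overnight rest: mouse CD8s can lose surface VISTA within a day below roughly 3 million per mL, and yours were at 200,000 per mL. That threshold is approximate, so check it in your hands.

Split control cells three ways, staining before and after the rest:

1. Repeat your current conditions as the baseline.
2. Rest them at 3 million per mL or more, for example 600,000 in 200 µL in a round-bottom 96-well plate. If VISTA holds, make this your routine for controls and knockdowns alike.
3. Keep them sparse in half conditioned medium from a dense T cell culture. Rescue here points to soluble factors rather than cell contact.

Run untransduced CD8s alongside. If only the scrambled cells lose VISTA, suspect the transduction or a construct mix-up, and check the plasmid or try another control hairpin. Equilibrate the medium in the incubator first so that alkaline drift doesn't confuse things.

Keep your current cells, since you can concentrate them into 100 to 130 µL in one round-bottom well today and restain in 24 to 48 hours, though recovery isn't guaranteed. Exchange half the medium if it yellows. If nothing preserves VISTA, validate the knockdown straight off the sorter by flow and qPCR, and start functional assays then. Keep those assays dense or short, and check the controls at the endpoint too, because losing VISTA could hide a real phenotype.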